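Does one peak mean one substance? In a capillary separation designed for mRNA, free plasmid DNA travels alongside the lipid particles meant to contain it. Seeing no separate peak, an analyst may declare all the DNA packaged. A measurement on which two states coincide cannot choose between them, however cleanly it is made. Keep that in mind as we turn to your plan.

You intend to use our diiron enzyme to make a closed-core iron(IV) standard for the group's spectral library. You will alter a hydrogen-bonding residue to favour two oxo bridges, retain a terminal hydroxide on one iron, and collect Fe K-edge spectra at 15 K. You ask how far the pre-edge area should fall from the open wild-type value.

You too are counting on two states to separate along a single axis. Area is your migration time, and closed and open cores may overlap like the free and packaged DNA. A symmetric closed core would be weak, but yours has unequal ligation and could have very uneven bridges. Those can raise the calculated area about fourfold, to open-core levels. Only one model supports that figure, so I can't promise it applies, but your area might not fall at all. You could discard a successful variant as still open.

The analyst can change the separation, whereas you need different observables. Judge closure by EXAFS, looking for Fe–Fe at 2.8–3.0 Å instead of 3.2 Å or more. Then record Mössbauer spectra. A strongly distorted closed core may give widely separated isomer shifts, so calculate the shifts and Fe–Fe distance for open and closed models of your variant. Two doublets alone won't prove it, so label your standard only when the shifts and distance fit the same model.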